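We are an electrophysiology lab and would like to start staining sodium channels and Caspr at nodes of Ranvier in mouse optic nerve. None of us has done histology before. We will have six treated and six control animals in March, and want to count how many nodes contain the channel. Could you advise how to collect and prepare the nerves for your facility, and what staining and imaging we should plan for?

Plan on briefly fixed nerves, longitudinal cryosections and confocal imaging. Sodium channel staining is easily lost through overfixation, so please don't leave nerves in fixative overnight or send them for paraffin embedding. Practise on two or three spare mice before March.

Cut each nerve behind the eye and at the chiasm without pulling, since stretching distorts nodes. Immerse immediately in fresh 4% paraformaldehyde in phosphate buffer for 30 minutes on ice, working in a fume hood. Perfusion is unnecessary. Wash three times in PBS, leave in 30% sucrose overnight at 4°C, then freeze straight and flat in OCT embedding compound. Store at minus 80°C and bring the coded blocks on dry ice. Collect treated and control animals together, keeping each second nerve as a backup.

Cut 10 to 12 µm sections onto charged slides. Block for an hour in PBS with 5% goat serum and 0.3% Triton, then incubate overnight at 4°C in a humid box with mouse pan-sodium channel antibody (clone K58/35) and rabbit anti-Caspr, starting around 1:200 and 1:500. Wash, apply fluorescent secondaries at 1:500 for an hour, wash again and mount. An IgG1-specific anti-mouse secondary reduces background. Include a no-primary control. If your question concerns Nav1.6 specifically, use rabbit anti-Nav1.6 with Caspr antibody from another species, since a pan antibody would hide an isoform switch. If pilot staining is weak, try 2% paraformaldehyde.

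Use a 63x oil objective, roughly 0.1 µm pixels and 0.3 µm z-steps, keeping settings constant. Sample about six fields across three sections, at matched distances from the eye and avoiding the unmyelinated nerve head.

Identify at least 200 nodes per animal from paired Caspr bands alone, then score the gaps for channel, blind to treatment. Nearly all control nodes should be positive. Record node density too, since disrupted Caspr could hide affected nodes, and compare one value per mouse.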